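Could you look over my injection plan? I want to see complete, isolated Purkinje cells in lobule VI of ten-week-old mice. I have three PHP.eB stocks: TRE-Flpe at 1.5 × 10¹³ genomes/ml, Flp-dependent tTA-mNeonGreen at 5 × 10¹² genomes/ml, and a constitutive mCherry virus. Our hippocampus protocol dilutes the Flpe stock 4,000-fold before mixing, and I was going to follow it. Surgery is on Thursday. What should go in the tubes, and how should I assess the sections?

Change the dilution before Thursday, because yours would probably leave nearly every Purkinje cell dark. A cell lights up only after leaky expression from the Flpe driver recombines a tTA amplifier and starts positive feedback. How readily that happens depends on cell type, and Purkinje cells need roughly 30–300 times more driver than hippocampal neurons.

1. Aim for a driver:amplifier ratio of 1:30. Calculate it as (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

2. Combine 3 µl of undiluted amplifier, 1 µl of 30-fold-diluted driver and 1 µl of twofold-diluted mCherry virus. Your driver has three times the amplifier's titre, so this gives (3 × 1 ÷ 30) ÷ (1 × 3), or 1:30.

3. Prepare two more tubes with the driver diluted tenfold and 100-fold, giving 1:10 and 1:100. Leave everything else alone. Diluting a finished mixture reduces both viruses, and activation falls nonlinearly with genomes per cell.

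4. Inject about 250 nl per site, with replicate animals for each ratio. Wait three weeks and examine native fluorescence.

5. Count green cells among red Purkinje cells. Strong red with little green calls for more driver. Weak red points to delivery or tropism, and if the cells remain unlabelled you may need another serotype.

6. Choose the ratio that gives separable arbors slightly away from the injection centre, where labelling is densest.

At 1:30, expect something like one transduced Purkinje cell in ten, sometimes just one or two per section. Spines should be visible without antibodies. Some granular layer interneurons may appear, but essentially no granule cells.

The cerebellar starting point rests on little evidence, so treat this pilot as the check on your stocks. If you later extend the survival time, check cell health, since prolonged tTA and Flpe expression may be toxic.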